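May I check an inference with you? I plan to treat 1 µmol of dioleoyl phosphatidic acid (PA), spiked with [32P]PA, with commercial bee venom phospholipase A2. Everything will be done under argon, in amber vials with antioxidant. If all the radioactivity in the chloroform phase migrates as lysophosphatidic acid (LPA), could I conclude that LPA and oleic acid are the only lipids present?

Oxidation is the usual concern with unsaturated chains, but your argon and antioxidant address it. I would look instead at the assumption that a reactive treatment has just one outcome. Such treatments can add or remove other pieces before anyone examines the product. Electrospray, for instance, can report surfactants with an extra sugar, probably acquired inside the instrument. In your digest the movable piece is the labelled phosphate, so you would overestimate purity.

Bee venom preparations can convert some LPA into monoolein, probably by contaminating phosphatase activity. It stays unseen in the chloroform while its label enters the water. Your result would show only that LPA is the sole radioactive lipid extracted, leaving yield and composition open. Measure aqueous inorganic 32P against a no-enzyme control, and look for monoolein by neutral-lipid TLC with primuline. Until both prove negligible, call it crude LPA containing fatty acid and possibly monoglyceride.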